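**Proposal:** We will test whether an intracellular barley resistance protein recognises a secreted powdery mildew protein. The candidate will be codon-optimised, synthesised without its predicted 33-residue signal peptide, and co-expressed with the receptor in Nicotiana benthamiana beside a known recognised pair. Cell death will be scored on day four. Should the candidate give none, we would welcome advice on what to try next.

**Review:** Everything rests on one deletion doing only its intended job. Functions often depend on shared parts, so removing one can damage another. In immune cells, depleting a trafficking protein to close one delivery route appears also to deplete a separate compartment, so the route may get undue credit. Here, a cut meant to prevent secretion could remove residues needed for stability or recognition, and you would discard the right gene.

In rust, a distant predicted cut can abolish recognition that shorter cuts preserve, while some full-length protein constructs fail too. For mildew this is only a suspicion, but check it before changing candidates. Synthesise the whole coding sequence and compare it with deletions of 20, 26 and 33 residues, plus any site a second predictor proposes. Use one vector, with and without the receptor.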